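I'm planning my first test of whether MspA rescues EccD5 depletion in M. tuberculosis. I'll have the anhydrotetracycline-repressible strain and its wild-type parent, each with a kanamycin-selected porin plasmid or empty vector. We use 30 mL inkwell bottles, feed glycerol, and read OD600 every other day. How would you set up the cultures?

Best answer: Start from the fact that you're putting holes in the protective layer of a cell that's already impaired. Standard recipes suit intact cells, and their supplements may be excessive once entry is easier and tolerance lower.

For your strain, the excess is copper and zinc at their normal 7H9 levels, probably because it can't detoxify them. You'd get a long lag and call the rescue partial. The lag occurs even without repression, while the parent with MspA looks fine.

Either metal is sufficient, so leave out both. Per litre, mix 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of monosodium glutamate and ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, and 0.5 mg each of biotin and CaCl₂. Add 0.5% glycerol and 0.01% tyloxapol, but no albumin or Tween. Everything will grow more slowly. Iron isn't inhibitory, so add 40 mg/L ferric ammonium citrate if necessary.

Pre-deplete the repressed cultures for three days with 100 ng/mL anhydrotetracycline, wash all cultures, start at OD600 0.01 and renew the drug weekly. Keep kanamycin equal, as it can chelate copper. You're looking for the repressed porin strain to match unrepressed controls while the repressed empty-vector strain stays inhibited.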